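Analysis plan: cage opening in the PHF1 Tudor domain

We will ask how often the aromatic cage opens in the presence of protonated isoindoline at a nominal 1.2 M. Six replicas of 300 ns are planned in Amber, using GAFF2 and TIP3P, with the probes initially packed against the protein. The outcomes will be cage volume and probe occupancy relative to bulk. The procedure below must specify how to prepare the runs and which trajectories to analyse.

Trajectories will qualify only if the probe is evenly distributed in bulk water after equilibration. Near 1 M, this probe model mixes unevenly from a layered start despite its charge, which would make the nominal concentration a misleading reference.

Before production, we will simulate randomly dispersed probes and counterions at 1.2 M for about 20 ns without protein. Ring-centre radial distribution functions and cluster sizes will measure association. Inter-ring angles will test for π-stacking, the probable cause.

If the solution stays mixed, we will retain the unmodified probe. If ordered or disordered clusters persist, we will first try an uncharged dummy atom at the aromatic ring centre, with Rmin = 12 Å (entered as Rmin/2 = 6 Å) and ε = 0.0001 kcal/mol. Its interactions with other atom types will be zeroed. A repeat differing only by the dummy will establish its effect, and we will check whether it prevents probes from sharing the cage.

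All six replicas will then start dispersed, and we will calculate both outcomes from those that pass the bulk criterion.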